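An electron microscopist naturally assumes that gold-tagged antibodies which label a cell surface will also label the matrix beside it. Yet kidney basement membrane can stay nearly bare despite containing the target, probably because the bulky gold enters it poorly.

Spectroscopists likewise expect a dissolved radical to boost magnetic resonance signals from fungal walls. Soaking can give nothing where grinding succeeds, probably because the radical cannot otherwise approach the packed polymers. Both failures seem to measure access rather than content.

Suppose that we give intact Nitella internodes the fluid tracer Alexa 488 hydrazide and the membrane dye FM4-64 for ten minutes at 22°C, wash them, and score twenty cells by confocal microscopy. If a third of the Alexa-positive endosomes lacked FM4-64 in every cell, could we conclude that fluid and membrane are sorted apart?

These probes also cross dense material, which can make a structure look negative by delaying its label. The algal wall corresponds to the matrix, and the slower dye to the gold. Vesicles formed before that dye arrives would carry one colour, imitating sorting in cell after cell.

This probably happens in Chara, and should be suspected in Nitella. Grinding would destroy the cells, so give the dyes time instead. Chill for ten minutes to stop endocytosis, load both together on ice, starting with 45 minutes, wash cold, and chase for 40 minutes at room temperature, confirming recovery. Compare warm-loaded cells at the same chase time. If cold loading largely removes the mismatch, report a probable staining effect.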